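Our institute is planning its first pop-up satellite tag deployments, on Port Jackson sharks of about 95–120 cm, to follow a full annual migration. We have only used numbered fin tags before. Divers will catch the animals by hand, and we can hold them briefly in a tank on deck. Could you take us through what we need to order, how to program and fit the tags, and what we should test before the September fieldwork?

I'd use the smallest archival pop-up available and trial the attachment first, since retention is your main obstacle to a full year. Expect coarse tracks from these bottom dwellers and some early losses in crevices.

- Order about ten tags at roughly US$4,000 each, three to four months ahead. Add dummy tags, tethers, crimps, programming hardware and approved antifouling, and arrange Argos service and permits now.
- Program release for 365 days, with light, depth and temperature summaries. Disable constant-depth release, because resting sharks can trigger it, but keep detection of a floating tag.
- Fit a short, sleeved monofilament bridle through the first dorsal base, with veterinary guidance, so the tag clears the second dorsal spine. Aim for the cartilage at the base of the first spine, since attachments in muscle alone can work out over months. This placement suits spurdog but is unproven in your species, so locate the cartilage and check backbone clearance on a carcass. Keep seawater flowing, aim for under five minutes, add a numbered tag, and have a diver return the shark.
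- Test dummies on a few captive sharks for a month, with ledges available, watching for rubbing and snagging. A month won't rule out slow pull-through. Confirm that each rigged tag floats antenna up and transmits outdoors, and have a second person read back its settings.

Favour the largest animals, and practise on a carcass with an experienced tagger. September is late in the breeding season, so go early if you want males. Because adults return to the same reefs, implanted acoustic tags and a few receivers make an inexpensive backup.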